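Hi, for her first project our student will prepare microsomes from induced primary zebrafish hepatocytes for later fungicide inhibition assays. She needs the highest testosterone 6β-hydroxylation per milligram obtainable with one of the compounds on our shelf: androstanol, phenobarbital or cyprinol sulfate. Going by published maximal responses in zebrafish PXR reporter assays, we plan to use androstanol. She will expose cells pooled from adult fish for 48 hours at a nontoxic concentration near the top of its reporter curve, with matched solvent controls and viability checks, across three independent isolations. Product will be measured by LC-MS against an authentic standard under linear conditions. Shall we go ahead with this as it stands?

The quantity to maximize is enzyme activity in microsomes, whereas androstanol was chosen for receptor activation in a reporter line. The choice holds only if the ranking carries over between the two systems.

The first difference arises in the medium. Androstanol is a hydrophobic steroid with a free hydroxyl group, and hepatocytes are much better equipped than typical reporter cells to oxidize, conjugate and export such molecules. A concentration near the top of the reporter curve could therefore fall well below it during 48 hours. Phenobarbital is more water-soluble and generally cleared slowly, so a weaker stimulus might be better sustained. Cyprinol sulfate is charged and depends on uptake transporters, which hepatocytes normally possess but reporter lines may lack. These differences could reorder the compounds, although their size here is unknown.

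Inside the cell, the signal must then pass through native promoters, translation and heme incorporation. A reporter maximum does not measure those steps, and several P450s, not necessarily all controlled by PXR, may contribute to 6β-hydroxylation. During fractionation, residual androstanol could also remain in the membranes and compete with testosterone, though washing and dilution make this a lesser concern.

The final measurement is sound. LC-MS with an authentic standard under linear conditions will give reliable rates, and the controls cover solvent effects and toxicity. However, three isolations treated only with androstanol can show that it beats solvent while leaving a better inducer undetected.

There is thus a real risk of committing to the wrong compound, and the plan should change. Each of the three isolations should be split at small scale among all three compounds and their solvent controls, using nontoxic concentrations and renewing the dosed medium at 24 hours. The compound giving the highest activity per milligram of washed microsomes should then be used for the fungicide work.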